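Nanoparticles that look well dispersed in serum-free medium by dynamic light scattering (DLS) can still cover cells in micrometre-sized clumps. This happens with 25 and 85 nm silica on A549 cells, and it ruins particle counting by stimulated emission depletion (STED) microscopy. The clumps saturate the detector, and lowering the excitation hides single particles. Watershed segmentation cannot split the clumps, because it needs dips in intensity that vanish when signals merge. Be alert whenever you plan to count particles in cells after serum-free exposure and your only evidence of dispersion comes from the suspension.

1. **Expose cells in medium containing 10% fetal bovine serum.** DMEM with serum gives discrete, countable spots where serum-free DMEM gives clumps. The likely explanation is that adsorbed proteins stabilise the particles and reduce their sticking to cells. The serum-free clumps could also form slowly in the medium and then settle.

2. **Keep the dose modest.** High particle concentrations clump even in serum. A workable starting point, not known to be the best, is a 5-hour exposure to a fresh dispersion of about 9 × 10¹⁰ particles/mL. For silica, that is roughly 1.2 µg/mL at 25 nm or 50 µg/mL at 85 nm. Without serum, both sizes still clump at this dose.

3. **Judge dispersion from images of exposed cells.** Before trying STED, expose your own cells with and without serum at the planned dose and time, and image both at the same low-power confocal settings, looking for discrete, unsaturated spots. If clumps persist in serum, a lower dose is the first thing to try, although it is not a proven rescue.

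4. **Report counts as objects per cell in the medium you used.** One spot can hold several small particles. Counts made in serum cannot stand in for serum-free uptake.

Other cells, particle materials, surface chemistries, exposure times and microscopes may behave differently, so run the imaging check whenever you change one, however good the DLS result looks. If your question requires serum-free exposure and clumps appear, describe uptake qualitatively by confocal imaging. Otherwise, keep serum in the medium, confirm that the spots are discrete, and then count.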